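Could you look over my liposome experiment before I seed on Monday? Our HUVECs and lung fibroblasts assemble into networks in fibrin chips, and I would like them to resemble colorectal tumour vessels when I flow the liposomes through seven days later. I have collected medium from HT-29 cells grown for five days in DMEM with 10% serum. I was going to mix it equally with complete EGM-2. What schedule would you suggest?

Change the ratio first, to one part HT-29 medium in three. Equal parts pushes tumour markers higher, but tends to leave vessels so misshapen that you cannot count on delivering liposomes.

Seed on Monday in complete EGM-2. On Tuesday, take VEGF and FGF out of every chip's feed, as the one-third recipe was developed that way. From Wednesday, combine 2 mL of cleared HT-29 medium with 4 mL of fresh medium carrying the other supplements at 1.5 times their usual level. Reset a 10 mm head and reverse it daily, and renew millilitre-sized reservoirs every other day.

Treat this run as a pilot. Leave VEGF and FGF in for a parallel set of treated and untreated chips, because ordinary networks do well on them in some hands. Add a one-quarter dose and a cell-free DMEM and serum control, since the limit has little evidence across cell lines.

Next Monday, run 70 kDa dextran before any liposomes. Adopt the condition whose vessels are winding, roughly half again as wide as controls, and consistently filled from end to end.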